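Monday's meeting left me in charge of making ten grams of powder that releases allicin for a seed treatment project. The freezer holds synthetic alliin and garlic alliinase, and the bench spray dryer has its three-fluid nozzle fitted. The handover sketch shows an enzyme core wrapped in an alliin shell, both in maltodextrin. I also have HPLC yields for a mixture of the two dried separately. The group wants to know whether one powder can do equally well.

The sketch assumes that the enzyme needs rescuing from heat, yet alliinase keeps almost all its activity when gently dried in maltodextrin. I should be thinking about the second or so when both ingredients are wet together. The shell sets first, and little alliin molecules can presumably slip inward to enzyme that is still hydrated. Whatever reacts then is unavailable later. Following the sketch would probably forfeit upward of a fifth of the yield.

I am reversing it, with alliin in the inner line and alliinase in the outer. Each gets 3% maltodextrin at 2.5 mL/min, with air entering at 120 °C and leaving at 50 °C or less. I will use alliin at 3% of the carrier and a tenth as much enzyme.

After an hour in water, the powder should equal the mixture at matching loadings. If it does not, I will spike in fresh alliinase. Extra allicin would point to an enzyme shortage, and none would point to lost alliin. The diffusion account is only an inference, so I will let those assays decide.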